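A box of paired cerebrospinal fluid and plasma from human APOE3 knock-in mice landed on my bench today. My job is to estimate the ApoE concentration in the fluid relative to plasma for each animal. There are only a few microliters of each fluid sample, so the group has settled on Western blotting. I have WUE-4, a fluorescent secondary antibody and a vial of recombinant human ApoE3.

Most people would start by reading both fluids against the recombinant curve. That assumes equal signal per molecule, but WUE-4 under-detects sialylated ApoE even when it is denatured. In humans, cerebrospinal fluid ApoE is more sialylated than plasma ApoE. If these mice are similar, my ratio would come out too low.

I will dilute both fluids in SDS-free digestion buffer and halve them. One half gets broad-specificity neuraminidase and the other gets buffer, for an hour at 37°C. Using pooled material first, I will check that the slower bands collapse, that extra enzyme adds no signal and that my loads are linear. Enzyme-only and secondary-only controls will reveal unrelated bands, including mouse immunoglobulin.

Each animal's four aliquots will share a gel. I will sum the ApoE bands, correct for dilution and divide digested cerebrospinal fluid by digested plasma.

The detection problem is known from cultured liver cells, so I cannot assume its size here. Dividing digested by mock signal for each fluid will show whether it affects my comparison.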